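Pick the labelled band on a gel, and you may name the wrong protein as a probe's target. Rabeprazole-type probes bind cysteines at zinc sites, but free thiols can break that link and release the probe or carry it to a partner subunit. The real target ends up looking weak.

Notice the two errors that a detachable label produces. Signal goes missing from the right place, and it turns up convincingly somewhere else.

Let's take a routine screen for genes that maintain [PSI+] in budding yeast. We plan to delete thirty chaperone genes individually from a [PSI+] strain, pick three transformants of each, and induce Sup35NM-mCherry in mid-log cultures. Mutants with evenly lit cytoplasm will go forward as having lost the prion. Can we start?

Once again, we're relying on a link holding. The aggregate is our true target, and the cytoplasm is where misplaced label ends up, probably because a protease frees fluorescent pieces that cannot aggregate. Foci fade, the background glows, and irrelevant genes look essential for the prion.

You cannot call a mutant [psi-] from diffuse Sup35NM-mCherry, since strains known to be [PSI+] usually look that way already. The chemist can protect the link by capping thiols, but deleting the protease genes PEP4 or PRB1 won't bring our foci back. Change the reporter to Sup35NM-GFP or Sup35NM-TagRFP-T. Induce the untouched parent and a [psi-][pin-] strain with every batch, and accept a loss only when that same reporter displays the parent's existing aggregates.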